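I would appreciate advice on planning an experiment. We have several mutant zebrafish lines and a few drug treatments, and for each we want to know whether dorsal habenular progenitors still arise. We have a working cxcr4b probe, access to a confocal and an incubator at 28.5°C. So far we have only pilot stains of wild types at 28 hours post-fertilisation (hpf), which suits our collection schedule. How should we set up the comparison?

The usual approach is to stain early and call an embryo normal if it has two epithalamic patches, but that can miss even total progenitor loss. At 28 hpf, the patches largely represent pineal projection neurons. Habenular cxcr4b, if detectable at all, occupies a few left-sided cells.

Move your main collection to about 36 hpf, allowing extra time for delayed groups. That age comes from sparse data, so first check that virtually every control sibling has habenular signal.

Pair the fluorescent probe with HuC/D antibody and a nuclear dye, and image dorsally. Mark the pineal's anatomical border and assess each habenula beyond it separately. Then confirm at 48 hpf with brn3a, disregarding the neighbouring tectum when scoring. Use retinal cxcr4b, tectal brn3a and pineal HuC/D as internal controls.

Conditions that remove both habenular markers probably act early, although further assays must distinguish failed specification from delay or death. Those that spare cxcr4b but lower brn3a probably act later. Neither conclusion extends to the ventral habenula.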